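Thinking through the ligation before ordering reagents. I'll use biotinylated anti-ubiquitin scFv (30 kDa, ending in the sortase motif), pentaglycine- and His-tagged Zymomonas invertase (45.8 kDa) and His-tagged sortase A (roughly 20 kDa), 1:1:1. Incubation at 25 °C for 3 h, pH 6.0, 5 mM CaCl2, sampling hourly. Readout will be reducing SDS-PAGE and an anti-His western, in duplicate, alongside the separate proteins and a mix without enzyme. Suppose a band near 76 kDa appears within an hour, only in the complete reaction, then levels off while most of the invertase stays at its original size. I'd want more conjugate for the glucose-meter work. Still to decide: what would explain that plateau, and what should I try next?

Let's first check the band. Sortase is His-tagged and forms a covalent intermediate with the scFv, so could we be seeing that? It would run at about 30 + 20 = 50 kDa, possibly crowding the free invertase but well short of our band. The scFv plus invertase gives 76 kDa, so conjugate is much the likeliest identity.

Now we draw the reaction with arrows both ways. Our product still contains the sortase motif, and the released glycine-led fragment can attack the intermediate and regenerate starting material. With equal substrates and an equilibrium constant near one, we would get roughly half conversion at best. Stoichiometric sortase can also tie up some scFv.

Could something else cap the yield? Hydrolysis irreversibly consumes the motif, and a retained initiator methionine would block the pentaglycine. Either could lower the ceiling, although dominant hydrolysis should eventually make our band fade. Working at pH 6.0 slows ligation, but slowness alone would give continued accumulation.

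So we most likely have real conjugate reaching a reversible balance, with some loss to hydrolysis, and longer incubation will add little. Next we should try a three- to fivefold excess of scFv, less sortase (about 0.1 to 0.2 equivalents), and pH 7.5 if the invertase tolerates it. Running the reaction under dialysis with a 3 to 10 kDa membrane removes the released fragment and pulls it forward. If yield barely improves, we check the invertase N-terminus by intact mass. We then stop with EDTA and purify by size exclusion, since free scFv would compete in the glucose-meter assay.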